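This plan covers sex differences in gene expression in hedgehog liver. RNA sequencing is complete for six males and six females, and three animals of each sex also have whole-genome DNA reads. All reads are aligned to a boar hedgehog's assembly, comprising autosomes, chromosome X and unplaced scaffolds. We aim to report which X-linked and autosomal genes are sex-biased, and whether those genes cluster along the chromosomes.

A male reference is pieced together from reads that include his Y. Even when no Y is listed, long stretches of it may be joined to the X or an autosome. Genes there inherit the wrong label, and a routine expression test would present them as a male-biased cluster. Linkage will therefore be established from DNA first.

**Classification.** Each animal's DNA depth will be normalised to its autosomes, with zeros preserved. We will plot female depth as a fraction of male depth along all chromosomes, since chromosome means conceal local errors, and take one average per unplaced scaffold. We expect about 2 for X-specific sequence and 1 for autosomal or pseudoautosomal sequence. Values under approximately 0.3 identify possible Y.

**Verification.** Such regions should be covered in all males, depleted in all females, and transcribed only in males, if at all. Male-specific PCR will provide confirmation. Because genuine Y can exceed the threshold, other genes expressed solely in males will also be examined.

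**Reporting.** Confirmed blocks will be removed from the X and autosomal results and listed separately, without claiming positions on the Y.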